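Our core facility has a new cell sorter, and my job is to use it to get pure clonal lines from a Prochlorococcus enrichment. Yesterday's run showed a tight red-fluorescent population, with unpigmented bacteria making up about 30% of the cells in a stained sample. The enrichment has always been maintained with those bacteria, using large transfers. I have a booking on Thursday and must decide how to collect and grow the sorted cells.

The standard move is to sort one cell into each well of sterile medium, but that removes the heterotrophs a lone Prochlorococcus often needs. Antioxidants only partly replace them, so the wells that grow may be those with a stowaway. Soft agar would probably let stowaways swim to colonies.

I will instead sort in bulk, recount, and dilute to 125 cells/mL. The plates will contain 0.3% low-melting-point seawater agarose with Pro99 nutrients, 1 mM fresh sulfite, and 6 mM bicarbonate, plus 100,000 live Henriciella per mL added at 35°C. Just before spotting, I will cover the set gel with a 0.2 µm polyethersulfone filter, which passes chemicals but holds the helpers underneath.

My 10 µL drops must dry completely in the flow hood, for 30–60 minutes, so that any missorted bacteria are stranded. Then I can seal the plates and wait four to six weeks.

Full recovery means 1.25 colonies per drop, with about 29% of drops empty. A large shortfall, perhaps from sorting damage, would leave clonality uncertain. Every pick still needs a marine broth test and a SYBR check for unpigmented cells.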